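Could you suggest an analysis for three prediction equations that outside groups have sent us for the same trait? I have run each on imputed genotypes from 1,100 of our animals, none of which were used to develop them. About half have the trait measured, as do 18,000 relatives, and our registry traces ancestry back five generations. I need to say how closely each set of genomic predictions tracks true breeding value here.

Most people would first pair each prediction with the trait in bivariate pedigree REML and fix the prediction's residual at zero, since it comes entirely from markers. That forces registry and imputation errors into the genetic terms. Instead, estimate both residual variances and their covariance, then read accuracy from the genetic correlation. Do this separately for each equation, because each weights poorly imputed markers differently and their heritabilities may differ widely. List those heritabilities beside the accuracies, with standard errors. The constraint's bias is inferred from theory, so rerun with it to see whether your ranking changes.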